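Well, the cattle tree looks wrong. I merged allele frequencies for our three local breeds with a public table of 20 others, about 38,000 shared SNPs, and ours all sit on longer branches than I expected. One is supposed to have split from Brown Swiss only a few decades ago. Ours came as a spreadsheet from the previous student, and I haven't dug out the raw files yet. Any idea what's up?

I'd suspect the merge first, most likely that the two tables count different alleles at some SNPs. Illumina A/B, TOP and forward-strand coding are easily mixed, and a small fraction of flips adds a lot of distance.

Plot your Brown Swiss relative's frequencies against the public Brown Swiss. They should hug the diagonal, and flipped SNPs will form an opposing diagonal. If so, align alleles using the chip manifest and drop A/T and C/G SNPs. If your values never exceed 0.5, the student saved minor allele frequencies, which need recalculating for a consistent allele.

A broad or bent cloud points instead to how the frequencies were estimated. Small samples or pooled DNA add error that looks like drift, lengthening each breed's own branch, whereas shared coding errors tend to put all three on one long stem. Values in coarse steps, such as 0.05 for ten animals, reveal small samples and call for a sample-size-corrected distance. Continuous values, sometimes clipped to 0 or 1, suggest pools, which need calibrating against individual genotypes. Even calibrated pools can modestly inflate distances, so compare distances from the same animals typed both ways.

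Real drift is possible in a small breed, even over decades, but should come with reduced heterozygosity. Before believing it, dig out the raw files and rebuild the frequencies. If they're lost, typing 20 to 25 animals per breed, plus a few Brown Swiss, would settle it.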